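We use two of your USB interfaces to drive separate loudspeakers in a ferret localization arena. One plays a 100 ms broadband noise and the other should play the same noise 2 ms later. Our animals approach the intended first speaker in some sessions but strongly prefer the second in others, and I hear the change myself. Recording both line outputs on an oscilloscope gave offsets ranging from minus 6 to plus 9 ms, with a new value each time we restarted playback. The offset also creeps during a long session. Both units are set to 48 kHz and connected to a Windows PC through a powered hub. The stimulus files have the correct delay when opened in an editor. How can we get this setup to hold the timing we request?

Drive both speakers from two channels of one interface, playing a single stereo file with the delay built in (96 samples at 48 kHz). Separate USB devices start their streams independently, which explains the new offset at each restart, and their clocks run at slightly different rates, which explains the creep. When the order reverses, your ferrets are probably following the speaker that really leads.

Use ASIO or WASAPI exclusive mode, with Windows enhancements and spatial sound off. If the speakers are far apart, run longer balanced cables. Check on the oscilloscope over ten restarts and a full session. The offset should hold at 2 ms to within one sample, about 21 microseconds.

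If you need more outputs, use one multichannel interface. Linking the existing units by word clock or S/PDIF, where supported, stops the drift, but the starting offset can still vary unless the driver also synchronizes them. Changing the hub or combining them in ASIO4ALL won't lock their clocks.

Before testing again, check arrival times with a microphone at the ferret's starting head position, since a 34 cm path difference shifts the delay by 1 ms. Treat earlier sessions as having unknown delays, and give the animals some single-speaker refresher trials, because they may have gone unrewarded for choosing the true leader.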